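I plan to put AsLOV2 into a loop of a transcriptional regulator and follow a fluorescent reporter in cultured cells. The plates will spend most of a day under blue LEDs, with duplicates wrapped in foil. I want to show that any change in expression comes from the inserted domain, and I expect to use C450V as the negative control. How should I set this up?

A quick C450V comparison could make me blame the lamp for something AsLOV2 does. In a Gal4-VP64 insertion in HEK293T-derived cells, overnight blue light shifts expression about 20-fold with C450V or the lit mimic I532E/A536E, while Q513L doesn't respond. Labs get differing results, so I need to check my own regulator. I'll make Q513L too and run both dark mimics beside the parent, in foil and under my full exposure. A flat response alone could mean dead protein. I'll keep only a mutant that holds the parent's dark level in both conditions.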